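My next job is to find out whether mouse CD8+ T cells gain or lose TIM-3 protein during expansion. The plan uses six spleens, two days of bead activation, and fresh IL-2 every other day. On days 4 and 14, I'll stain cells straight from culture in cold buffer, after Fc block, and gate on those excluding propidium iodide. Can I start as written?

That gate selects cells that keep out even a small dye, so they'll certainly keep out an antibody. I'd be estimating a whole from its exposed part, and such estimates run low by however much is covered. Entomologists can underrate a greasy insecticide for what is probably a related reason: without surfactant, little seems to get past the insect's waxy surface.

Any TIM-3 beneath the plasma membrane will be invisible to me, so relocation would look like loss. Human CD8+ cells in IL-2 show how bad this can be. Their surface TIM-3 can sink between days 4 and 14 while the total builds, because the late cells hold so much inside. I don't know that mouse cells do this, but the present plan couldn't tell me.

I'll therefore pair surface and total measurements from the first harvest. After switching to a fixable viability dye, I'll surface-stain two aliquots, fix in 2% paraformaldehyde for 15 minutes, permeabilise both, and restain one. First I must check that the mouse epitope survives, and titrate on negative cells. If the two trends diverge and whole-cell blots back the total, I'll answer the gain-or-loss question from the total.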